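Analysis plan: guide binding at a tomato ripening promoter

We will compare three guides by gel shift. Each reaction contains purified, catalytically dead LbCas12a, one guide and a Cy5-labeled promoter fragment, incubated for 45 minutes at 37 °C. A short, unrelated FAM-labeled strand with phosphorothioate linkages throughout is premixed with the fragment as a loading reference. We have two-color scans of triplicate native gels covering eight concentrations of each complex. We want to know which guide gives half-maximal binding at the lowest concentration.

The reference must survive incubation for its band to measure loading. That would be doubtful with active LbCas12a, which cuts nearby single strands after recognizing its target, even strands fully modified with phosphorothioate or 2′-O-methyl. Complete protection would then call for locked nucleic acid (LNA) at every position, since partial substitution only slows or redirects cutting.

Our protein is catalytically dead. The disabled active site is also the one responsible for collateral cleavage, so promoter binding cannot trigger digestion of the reference. We will keep the phosphorothioate strand and normalize as usual.

1. Integrate the free promoter, shifted promoter and reference bands in unsaturated scans, subtracting local background from each.
2. Divide both promoter intensities by the reference intensity in the same lane. Call the normalized values U for unbound and B for bound.
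3. Compare U + B with its value in the protein-free lane. Flag lanes with substantial missing signal and inspect them for smearing or material trapped in the wells.
4. Calculate the bound fraction as B/(U + B).
5. Plot that fraction against complex concentration, fit a saturation curve to each replicate, and read off the concentration giving half-maximal binding.
6. Rank the guides by the mean of those concentrations and report the spread among replicates. If a midpoint is close to the promoter concentration, use a quadratic binding model before interpreting it as an affinity.

Laboratories have had mixed results with these protective chemistries, so anyone adapting this plan to active enzyme should check their reference on a denaturing gel after incubation with and without target. The present scans can be analyzed without a new reference or a cleavage correction.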